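A band at twice the expected mass on a Western blot can be a dimer that has survived the detergent. Antibodies may detect the protein there yet miss a phosphate that it carries, presumably because remaining structure encloses it. Prolonged treatment in strong loading buffer separates the subunits and reveals the phosphate. In general, an intact assembly can conceal what its components would display.

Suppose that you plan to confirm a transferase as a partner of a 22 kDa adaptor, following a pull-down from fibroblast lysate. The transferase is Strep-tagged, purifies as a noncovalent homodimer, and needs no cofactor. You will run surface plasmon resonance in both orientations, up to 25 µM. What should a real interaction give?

Here, too, the probe meets an assembly, with the adaptor in the antibody's position. If it caught free subunits in lysate, it may give no response either way round, and you would discard a true hit. Such monomer-only binding apparently involves the buried interface, and its frequency is unknown. Loading buffer would unfold the transferase, so separate its subunits on the chip before rejecting it.

1. Amine-couple the transferase lightly at low density, and record the response.
2. If both intact orientations fail, try 10 mM glycine for 30–60 seconds, from pH 3 toward pH 2.
3. Restore running buffer and confirm that the immobilized response halves. Otherwise, a negative remains unresolved.
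4. Reinject adaptor at 0.05–25 µM, including an unrelated analyte and an unrelated acid-treated surface as controls.
5. Keep the hit if binding is specific and increases with concentration.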